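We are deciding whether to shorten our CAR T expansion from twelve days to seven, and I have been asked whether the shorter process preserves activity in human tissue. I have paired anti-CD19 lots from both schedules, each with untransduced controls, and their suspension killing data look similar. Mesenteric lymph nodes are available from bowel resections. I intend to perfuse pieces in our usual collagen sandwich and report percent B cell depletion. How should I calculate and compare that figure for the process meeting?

That figure is only useful if control tissue keeps its B cells alive and in place. A collagen sandwich sheds lymphocytes and lowers viability, which could obscure a difference between lots, so switch to agarose embedding.

For each chamber, set four 3 mm pieces in 300 µL of 0.5% agarose at 40 °C. Perfuse with 10 mL of medium, moving 3 mL in and out at 1 mL/min and pausing five seconds between strokes. Count matched fresh pieces to estimate the B cells present.

A day later, add one CFSE-labeled T cell per B cell to the medium. There is no need to open the gel. Despite its fine pores, CAR T cells enter the tissue sparsely and produce measurable depletion by harvest 48 hours later.

Within each node, calculate depletion as 100 × (1 − live B cells with CAR/live B cells with untransduced cells), using equal amounts of tissue. Report infiltration separately from sections. Repeat across donors, and tell the meeting that this assay has little validation and is not established as predicting clinical response.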